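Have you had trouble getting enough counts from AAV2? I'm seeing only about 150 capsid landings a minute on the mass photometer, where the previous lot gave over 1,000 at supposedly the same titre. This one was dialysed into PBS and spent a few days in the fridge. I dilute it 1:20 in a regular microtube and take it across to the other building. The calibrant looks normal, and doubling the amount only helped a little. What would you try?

My best bet is that you're losing capsids to plastic. AAV2 is notoriously sticky, dialysis into plain PBS leaves it with little surfactant protection, and a dilute sample travelling in an ordinary tube is about the worst case. Carry the stock over undiluted, then dilute it just before measuring, using low-binding tubes and tips and PBS with 0.001% poloxamer 188. Run that buffer alone too, as poloxamer can add low-mass background.

Aggregation is a close second, and would fit the poor response to doubling the amount. AAV2 tends to clump at the ionic strength of PBS, especially when concentrated and stored, and a few large clumps can hide a great many capsids. Look for occasional very bright landings or blurry objects drifting through the movie. Adding about 200 mM extra NaCl helps prevent this, although it may not reverse it.

The third possibility is that the stock is simply weaker than labelled, particularly if it was titred before dialysis, when virus can be lost to the membrane or diluted by swelling. Also, equal genome titres don't mean equal capsid numbers, so check whether the old lot had many more empties.

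To separate these in one visit, compare your usual preparation with a fresh poloxamer dilution and another made with poloxamer plus extra salt, giving that one 15 minutes before loading. Bring the old lot as a control if any remains. Recovery with the fresh dilution points to handling losses, while further recovery with salt points to aggregation. If all stay low, titre the stock by qPCR or capsid ELISA before and after five minutes at 10,000 g. A drop after spinning indicates aggregates, and two low values mean the virus was already lost.

If you only need the full fraction, pool several fresh drops to reach about 1,000 events, treating it cautiously if there are aggregates. For the next lot, include the poloxamer and extra salt before dialysis, and titre afterwards.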